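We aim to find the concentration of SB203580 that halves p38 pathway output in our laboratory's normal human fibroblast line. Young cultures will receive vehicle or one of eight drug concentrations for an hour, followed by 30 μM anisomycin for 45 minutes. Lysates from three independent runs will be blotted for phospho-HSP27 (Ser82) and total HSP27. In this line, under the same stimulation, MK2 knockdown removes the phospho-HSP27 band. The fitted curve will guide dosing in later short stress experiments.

Phospho-HSP27 will be the primary readout. It becomes unreliable when Ser82 is phosphorylated by a route that bypasses MK2, as appears possible in Rothmund–Thomson fibroblasts under continuous treatment. In that setting, inhibition is judged from the loss of the upper band on a total MK2 blot. Here, removing MK2 removes the signal in the same cells under the same stimulus, so the band reports the intended pathway and the standard analysis will be used.

1. Each blot will carry a complete concentration series, an unstimulated vehicle sample and a stimulated vehicle sample. Solvent concentration and protein loading will be equal throughout.
2. We will measure bands within the detector's linear range and subtract local background. Saturated images will be replaced with shorter exposures, because clipping the strongest bands would distort the curve.
3. For every lane, we will calculate R as phospho-HSP27 divided by total HSP27. This corrects for differences in the amount of HSP27 present.
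4. A run will be accepted only if anisomycin clearly raises R above the unstimulated value. Runs without induction will be repeated.
5. The percentage response remaining will be calculated as 100 × (R with drug − R unstimulated)/(R stimulated vehicle − R unstimulated), using controls from the same blot.
6. We will fit a four-parameter logistic curve against log concentration for each run. If the data do not define both plateaus, we will extend the concentration range before estimating the IC50.
7. We will report the individual IC50 values and their geometric mean, together with the blots.

A concentration-dependent fall in R will be read as inhibition of p38 signalling. If R fails to fall, we will check the drug stock and dilution series. The resulting estimate will apply to this line and this short stimulation, and any move to patient strains or prolonged dosing will need its own validation.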